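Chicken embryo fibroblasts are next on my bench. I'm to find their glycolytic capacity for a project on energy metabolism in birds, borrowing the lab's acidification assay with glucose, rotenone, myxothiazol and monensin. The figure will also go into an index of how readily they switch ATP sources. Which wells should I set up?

I'll need glutamine-only wells, drugged exactly like the glucose ones, plus cell-free blanks. In MCF7 cells, the standard calculation can assign sugar-free wells roughly a sixth of the glucose capacity. Whether chicken cells do likewise is something I have to measure after monensin.

If those wells match blanks, with cells still attached and glucose wells responding, I'll calculate as usual. If they're clearly higher, subtracting their value is an unvalidated fix, but it shows how far off I might be. I'll then report that value and give capacity and the index both ways.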